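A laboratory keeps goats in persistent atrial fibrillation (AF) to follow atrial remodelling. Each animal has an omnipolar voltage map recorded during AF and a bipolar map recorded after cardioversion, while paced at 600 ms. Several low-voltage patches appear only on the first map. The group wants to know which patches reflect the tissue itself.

Recorded voltage depends on tissue, rhythm and rate. Between these maps, therefore, voltage change ≈ rhythm effect + rate effect. One difference cannot determine two unknowns, so disappearance cannot establish artefact.

To shrink the rate term, remap from the same pacing site nearer the AF rate, with 1:1 capture. Three classes follow. Patches still low at 600 ms are fixed, those reproduced only by fast pacing are functional, and those normal at both rates are unconfirmed.

Limited human evidence suggests that 250 ms restores most missing patches. Check that interval against the goats' AF cycle length.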